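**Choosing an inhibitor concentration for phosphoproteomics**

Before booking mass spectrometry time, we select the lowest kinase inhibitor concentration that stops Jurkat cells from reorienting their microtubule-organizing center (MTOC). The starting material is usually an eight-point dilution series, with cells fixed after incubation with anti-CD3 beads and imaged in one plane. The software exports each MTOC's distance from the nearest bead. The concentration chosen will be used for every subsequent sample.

The usual approach fits a dose curve to the fraction of short distances. However, Jurkat cells can efficiently internalize these beads, bringing them near the MTOC without a surface synapse. The curve might therefore describe inhibition of uptake.

1. **Repeat the titration on coated glass, which cells cannot engulf.** Bind mouse anti-CD3 to cells on ice (1 µg/ml, 20 minutes), then settle them onto anti-mouse IgG for 15 minutes at 37°C.
2. **Image in depth, because the MTOC now moves downward.** Fix, label with phalloidin and rabbit anti-tubulin, and record stacks covering at least 70 unselected cells per dose.
3. **Choose the dose from the fraction with a central MTOC at the surface.** Also calculate MTOC height divided by cell height, because inhibitors may alter spreading.
4. **Audit any bead curve you keep, since the size of this bias is unknown.** Measure uptake at each dose using cortical actin stacks, and score only verified external beads.
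5. **Audit primary T cells likewise, because they also internalize beads.** Frequent uptake means changing to glass, as the remaining cells may be unrepresentative.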